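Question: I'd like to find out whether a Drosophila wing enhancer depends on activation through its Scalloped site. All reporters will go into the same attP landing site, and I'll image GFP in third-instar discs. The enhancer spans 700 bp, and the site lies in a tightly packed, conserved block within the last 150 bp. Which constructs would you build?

Best answer: Position effects are the usual concern, but your shared landing site holds those constant. I would think harder about the tight packing. When components work in close contact, spoiling one may jam the others, while removing a group may cancel opposing influences. Neither operation necessarily reports what the single component contributes.

A Scalloped-site mutant could thus overstate the need for activation by disturbing adjacent proteins, and a deletion could understate it by taking a repressor along. These are proposed explanations for a mouse enhancer that several substitutions silence even though it tolerates deletion of the site. Whether yours behaves similarly needs checking.

Build the wild type, two different replacements of the entire motif that keep its length, and two nested truncations past the block. Don't delete just the motif, which could be another local disruption. Reduced GFP from both kinds of change supports activating input.

Should the replacements go dark while the truncations glow, flip 50–80 bp around the site in both mutant and wild-type versions, and repeat with different breakpoints. Rescue favors disruption, provided the unmutated flip works. Before ruling out activation, particularly without rescue, mutate the adjacent sites singly and together with the Scalloped site. Look for increased or restored disc expression as the sign of a repressor.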